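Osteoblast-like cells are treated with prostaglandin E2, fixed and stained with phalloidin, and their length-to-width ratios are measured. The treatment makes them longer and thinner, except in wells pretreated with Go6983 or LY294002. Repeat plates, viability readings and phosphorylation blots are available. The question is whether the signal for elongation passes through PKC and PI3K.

Write each drug's effect, schematically, as kinase contribution plus off-target contribution. Both drugs reportedly affect L-type calcium channels, giving:

Go6983 effect = PKC + channel.

LY294002 effect = PI3K + channel.

Two observations cannot fix three unknowns, and both kinase terms could be zero. Replication repeats these equations, while viability and phosphorylation readings separate none of the terms.

We therefore need new equations. Unrelated, demonstrably active inhibitors probe each kinase term. Nifedipine and diltiazem probe the channel term, provisionally until knockdown confirms it. Activators alone test sufficiency. Assign a kinase only when independent perturbations agree.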